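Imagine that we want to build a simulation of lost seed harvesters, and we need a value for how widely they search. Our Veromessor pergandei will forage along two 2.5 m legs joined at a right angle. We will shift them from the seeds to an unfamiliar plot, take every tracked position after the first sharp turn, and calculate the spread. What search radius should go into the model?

Before you calculate a radius, ask which positions belong in it. After that first turn, these ants are travelling roughly along the bearing of the leg nearest the nest. They don't scatter until they turn again. Pool everything, and you have counted directed walking as search, distorting both the centre and the spread that your model inherits.

So keep the camera running well past turn two. Cut the tracks at changes of direction above 60° that last 20 cm or more, and measure each heading from where its segment begins. For each segment, multiply the number of ants by the squared mean resultant length. That's the Rayleigh statistic. Where it shows direction, see whether the mean's 95% confidence interval picks out a leg, the bend or the release point, and state how wide it is. Go by bearing, because the ants will turn well short of 2.5 m.

Then give the simulation a separate reorientation phase for the segment that matches the route, and fit your radius from the point where scatter or a return towards release begins.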